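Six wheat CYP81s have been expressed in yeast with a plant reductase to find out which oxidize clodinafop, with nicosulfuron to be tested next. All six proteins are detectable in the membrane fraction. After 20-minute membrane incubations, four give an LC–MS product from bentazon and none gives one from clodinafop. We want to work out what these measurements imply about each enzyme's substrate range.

A peak appears only when accumulated product exceeds the detection limit, L. Ignoring losses,

product = E × v × t,

where E is the amount of P450, t is time, and v is average turnover for that substrate in that format. A blank therefore establishes only that v < L/(E × t) under those conditions.

Expression measurements give E, and bentazon gives v for bentazon. Neither shows that clodinafop oxidation could reach L. That requires a known oxidizer of the same substrate in the same format.

Changing format changes the terms. Cells allow a much longer t, which might explain why clodinafop and pinoxaden sometimes yield product only in cultures. Cells also impose an uptake barrier that can lower v, probably explaining why nicosulfuron can yield product only in microsomes. Both explanations remain untested.

The procedure follows. Before calling any of the six inactive, feed induced cultures clodinafop for 24 hours and compare supernatants with those of fed empty-vector yeast by LC–MS. For nicosulfuron, begin with microsomes, 200 µM substrate and 1 mM NADPH, alongside maize CYP81A9, empty-vector and NADPH-free controls.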